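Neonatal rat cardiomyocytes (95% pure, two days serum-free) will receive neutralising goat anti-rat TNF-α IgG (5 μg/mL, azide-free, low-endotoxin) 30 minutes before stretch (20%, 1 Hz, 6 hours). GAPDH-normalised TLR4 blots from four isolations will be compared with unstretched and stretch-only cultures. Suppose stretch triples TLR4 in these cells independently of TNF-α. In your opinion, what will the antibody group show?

A neutralising antibody binds extracellular TNF-α and keeps it from its receptors. It does not enter the myocytes or interrupt other routes from stretch to gene expression, so it should reduce only the part of the response that needs TNF-α. Here, that part is zero.

Could goat IgG alter TLR4 simply by being foreign immunoglobulin? That would require appreciable Fc receptor signalling or an active contaminant. The culture is 95% myocytes, which have little classical Fcγ receptor activity, and any macrophages are only a fraction of the remainder. The dose is modest, roughly 33 nM, and monomeric IgG cross-links Fc receptors poorly, with very little TNF-α available to form complexes. Serum-free medium supplies no complement, and the preparation is azide-free and low in endotoxin. None of these routes is likely to shift a threefold response noticeably.

The antibody group should therefore show about three times the unstretched TLR4 level, matching stretch alone within the normal variation among blots and isolations.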